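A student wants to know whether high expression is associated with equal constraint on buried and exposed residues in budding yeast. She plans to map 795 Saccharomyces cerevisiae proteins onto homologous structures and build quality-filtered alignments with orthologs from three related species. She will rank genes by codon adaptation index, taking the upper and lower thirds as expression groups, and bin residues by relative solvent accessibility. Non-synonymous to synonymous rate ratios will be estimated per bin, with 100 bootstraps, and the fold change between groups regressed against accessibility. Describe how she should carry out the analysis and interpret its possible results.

Let's start with what we mean by equal constraint. Buried residues should evolve more slowly in both groups, so we are asking whether high expression goes with the same proportional slowing at every accessibility.

Could codon adaptation index put genes in the wrong groups? It is indirect, but it tracks expression well in budding yeast, and dropping the middle third makes swaps between the extremes uncommon. Those errors would mainly weaken the contrast. To create a trend, they would have to favour proteins with unusual differences between core and surface rates, which is unlikely. Regrouping by measured abundance is an easy confirmation.

We should also watch the denominator. Selection for preferred codons lowers dS in the high group, so the dN/dS contrast will understate the difference in amino acid substitution rates. A similar reduction across bins changes the height of our line without tilting it. Any dependence on burial is probably modest, but we can see it by plotting dN and dS separately.

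So we calculate accessibility from the mapped structures, use identical bins for both groups with enough codons in each, and estimate dN/dS on the same species tree. We divide the low-expression estimate by the high-expression estimate and regress that fold change on accessibility, weighting by precision. Resampling whole proteins and refitting in each bootstrap gives us an interval for the slope.

Her plan can answer the question. A flat line above one, with a narrow slope interval, supports equal proportional constraint, even though the absolute rate difference is larger at the surface. A rising line means that exposed residues are slowed disproportionately, and a falling line means that buried residues are, provided dN shows the same trend. A flat line at one means no detectable difference in dN/dS, while a wide interval leaves the question open. Each result describes an association with expression.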